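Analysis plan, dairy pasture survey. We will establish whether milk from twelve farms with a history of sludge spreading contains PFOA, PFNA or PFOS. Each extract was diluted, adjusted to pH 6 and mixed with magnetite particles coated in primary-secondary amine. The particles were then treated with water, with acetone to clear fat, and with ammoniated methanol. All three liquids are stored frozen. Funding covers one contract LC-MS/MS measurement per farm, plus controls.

We will submit the acetone fractions, in polypropylene vials with fluoropolymer-free caps. A weak anion-exchange cartridge holds long-chain PFAS through an organic wash, but these particles release them into plain acetone in about 30 seconds, without base. The ammoniated methanol probably contains only the remainder, so measuring it could wrongly clear a farm. Because this split is inferred from limited evidence, we will first measure all three fractions from spiked control milk and blanks, adding labelled standards after elution so that losses remain visible. The other farm fractions will stay frozen meanwhile.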